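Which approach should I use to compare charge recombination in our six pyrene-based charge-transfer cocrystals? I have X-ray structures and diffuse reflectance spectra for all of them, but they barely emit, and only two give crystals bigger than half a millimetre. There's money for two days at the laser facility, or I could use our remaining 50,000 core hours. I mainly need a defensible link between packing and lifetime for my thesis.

I'd use the laser days for femtosecond transient absorption on all six as microcrystalline films or powders. A link between packing and lifetime needs measured lifetimes, and calculated recombination rates can be wrong by more than the spread across your series. This also works without emission or large crystals.

1. Ask the facility now whether it handles scattering samples. Thin layers between quartz slides often work in transmission, while opaque powders need transient diffuse reflectance. Use the same mode for all six.

2. Prepare samples beforehand and check them by powder diffraction against your structures, since grinding or casting can change the phase. Bring spares and send a test sample ahead if possible.

3. Pump the CT band and probe the radical ion absorptions, with the pyrene cation expected around 450 to 500 nm. Crossing the pump and probe polarizations, with an analyser before the detector, helps reject scatter.

4. Measure all six on the first day, using logarithmically spaced delays over the full range. Ask about nanosecond coverage in case some decays outlast the stage.

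5. Spend the second day on fresh preparations and three fluences spanning roughly tenfold. Faster decay at higher fluence suggests annihilation, so compare lifetimes in the low-fluence limit. Treat persistent signals cautiously, as they may be triplets or heating.

For the analysis, first plot the logarithm of the recombination rate against the CT energy from your reflectance spectra. If the acceptors differ, the energy gap could explain much of the trend without involving packing. Then compare the deviations with stacking distance, slip and squared couplings calculated for donor–acceptor pairs cut from the crystal structures. Those should cost a few thousand core hours at most. With only six compounds, your strongest evidence would be two with similar gaps but different packing.

If scatter defeats the measurement, try transient absorption microscopy, which works on crystals tens of micrometres across. Calculations alone are the last resort, supporting a predicted ranking.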